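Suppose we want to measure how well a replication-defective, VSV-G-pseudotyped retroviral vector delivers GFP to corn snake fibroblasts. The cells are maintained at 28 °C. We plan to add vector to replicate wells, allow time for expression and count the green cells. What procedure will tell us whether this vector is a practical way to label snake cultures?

Start from what produces the count:

Live green cells ≈ cells plated × fraction transduced × fraction surviving × subsequent expansion.

The maintenance temperature was chosen for the last two factors. Nothing guarantees that it suits delivery, so infecting only at 28 °C could undersell the vector. Loggerhead turtle skin fibroblasts grow at 26 °C, yet transduce poorly there and reach about a third at 37 °C.

Infection therefore deserves its own temperature. That benefit and heat tolerance cannot be assumed for snakes, and warming could raise one factor while lowering another. We must measure the product.

At biosafety level 2, apply one vector batch and dose for 16 hours at 28, 30 and 37 °C, in triplicate, with vector-free controls at each. Replace the medium, culture for a week at 28 °C and count live fluorescent cells. This reveals whether warmth helps, without identifying a mechanism. Low counts throughout call for checking titre and cell division.

If warming gives more green cells and they divide again, adopt the best temperature. If 28 °C does at least as well, keep it.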